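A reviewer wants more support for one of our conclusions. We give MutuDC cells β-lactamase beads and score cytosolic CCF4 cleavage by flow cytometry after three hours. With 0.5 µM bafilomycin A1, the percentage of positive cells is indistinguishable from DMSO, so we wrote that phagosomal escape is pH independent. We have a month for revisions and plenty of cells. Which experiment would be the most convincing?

Best answer: Most people would first repeat the experiment with more bafilomycin. Another null result would settle little, because even generous doses can leave a modest pH drop, and your cargo might need no more than that. This doesn't happen in every lab's hands and no threshold is known, so spend the month testing it in your cultures. The first three steps matter most.

1. Prepare pHrodo beads that match your cargo beads and coat them with ovalbumin. Collect untreated, DMSO and bafilomycin samples from the start of the chase to its end. The untreated cells matter because a line may acidify even though primary cDC1s stay near neutral. Mark external beads with antibody on ice so you can exclude them, and acquire at once, keeping cells cold and unfixed.

2. At each time, work out (bafilomycin signal − initial signal)/(DMSO signal − initial signal). This exposes a rise that looks negligible next to DMSO. Don't report it as pH, which needs an ionophore calibration in buffers of known pH.

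3. Titrate ammonium chloride and take the lowest dose giving a level pHrodo curve. Make sure CCF4 loading and cleavage are unaffected. Then assay escape with DMSO, bafilomycin and base together, keeping the base in the washes and loading solution too.

4. Dilute the β-lactamase on the beads with carrier, holding total protein fixed, and gate on cells with one bead. A large cut in cargo may barely move the positive percentage.

If neither agent reduces escape and neutralisation is confirmed, you can call acidification dispensable at that sensitivity. If both reduce it, the data favour a requirement. If bafilomycin neutralises partly and only the base blocks escape, say that slight acidification may be involved, and acknowledge the base's effects on compartment volume and trafficking.

Should time run out, write, "Bafilomycin did not measurably impair escape, which argues against a need for strong acidification but leaves open a need for mild acidity."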